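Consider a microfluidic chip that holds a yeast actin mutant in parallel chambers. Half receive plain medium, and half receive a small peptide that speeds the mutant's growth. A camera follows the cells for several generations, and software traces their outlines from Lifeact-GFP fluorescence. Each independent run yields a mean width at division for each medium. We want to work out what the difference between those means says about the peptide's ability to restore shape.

Write untreated, untagged mutant width as W + D, where W is wild-type width and D is the defect. Lifeact alters actin dynamics and may remove an amount S, leaving W + D − S.

Suppose the peptide can remove up to P, but narrowing stops at W. Untagged rescue is then R₀ = min(P, D), while tagged rescue is R₁ = min(P, D − S). As S approaches D, R₁ approaches zero however effective the peptide is. The chip currently measures only R₁.

Therefore load tagged and untagged mutant and wild type in both media, and trace all outlines in brightfield. For each run, obtain both rescues as untreated minus treated width, then calculate masking, M = R₀ − R₁. Across n runs, report mean M ± t × SD/√n, with n − 1 degrees of freedom. Use untagged results if the baseline or response shifts. This model is illustrative and the evidence is narrow, so M must be measured.

Breakdown may also keep P small. Delete a peptide-degrading enzyme and repeat with untreated controls. Stronger rescue implicates the intact peptide, while a higher dose requirement for growth suggests nutrition.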